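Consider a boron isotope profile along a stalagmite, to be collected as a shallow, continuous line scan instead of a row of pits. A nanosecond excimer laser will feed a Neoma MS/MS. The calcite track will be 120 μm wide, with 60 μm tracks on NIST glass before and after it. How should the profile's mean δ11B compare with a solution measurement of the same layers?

A hasty prediction of agreement would miss an upward bias in the scan. To see where it enters, write each measured 11B/10B ratio as the true ratio, R, multiplied by a bias factor, f. Bracketing gives:

Measured calcite/glass quotient = (R_calcite/R_glass) × (f_calcite/f_glass).

The error in δ11B is therefore about 1000 × (f_calcite/f_glass − 1)‰, which vanishes only when the factors are equal.

On the Neoma MS/MS with nanosecond ablation, making the carbonate beam wider than the glass beam turns this error positive, although a plasma-loading model predicts a negative one. Avoiding deep pits offers no protection, because the rise occurs in shallow transects too. Expect the profile to average above the solution value.

To make the factors cancel, keep both track widths within 10 μm of each other, in the 50–80 μm range, and share all laser settings. For this stalagmite, scan calcite and glass at 80 μm, and confirm that a carbonate standard scanned that way returns its accepted value before collecting the profile.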